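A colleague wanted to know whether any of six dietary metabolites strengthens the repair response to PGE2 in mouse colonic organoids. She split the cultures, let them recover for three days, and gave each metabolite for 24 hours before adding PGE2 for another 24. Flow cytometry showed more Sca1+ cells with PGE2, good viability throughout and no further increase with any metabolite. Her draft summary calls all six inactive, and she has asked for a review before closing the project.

Review: The conclusion should wait, because the recovery period may have used up the time in which these metabolites could act. In mouse small intestinal organoids, the revival driver YAP is spontaneously active for about the first 72 hours. Something that merely maintains this activity can potentiate PGE2 from Day 1 yet appear inert from Day 3. Since PGE2 induces Sca1 at both ages, her positive control leaves that possibility open.

The colon may keep a different schedule, and even the small intestinal evidence rests on one compound at a high dose. She should therefore begin by staining untreated colonic cultures for nuclear YAP every day through Day 4, then treat ahead of any decline.

If the timing proves similar, she can plate fragments on Day 0 and add metabolite or vehicle on Day 1. On Day 2, she should renew these with or without PGE2, starting at 500 nM and reducing it if induction saturates. On Day 3, she should measure the Sca1+ percentage of live cells. Keeping all four groups the same age handles the splitting response that she hoped to wait out.

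For each independent culture, the interaction is (combination − PGE2 alone) − (metabolite alone − vehicle). A reproducibly positive value indicates more than additivity. Melatonin at 500 µM is a reasonable reference enhancer, although it needs validating in colon. Hits need confirmation by Clu expression and a direct death assay, since poorly budding organoids may simply be quiescent.

For hits and her strongest remaining candidates, she should run early and late additions with equal exposures and measure active YAP and its target genes. Activity restricted to early addition would suggest maintenance of an existing signal.

For now, her summary can say that Day 3 addition gave no enhancement and that early addition remains untested.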